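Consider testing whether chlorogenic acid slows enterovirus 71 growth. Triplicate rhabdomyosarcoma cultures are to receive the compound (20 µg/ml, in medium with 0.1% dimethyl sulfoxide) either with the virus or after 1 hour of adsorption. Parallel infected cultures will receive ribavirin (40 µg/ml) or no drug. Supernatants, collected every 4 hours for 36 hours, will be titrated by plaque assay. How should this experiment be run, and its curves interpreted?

Suppose the curves showed convincing inhibition, ribavirin worked, and the conclusion was nevertheless wrong. One step that the controls could miss is solvent addition, because the drug-free cultures may lack dimethyl sulfoxide. To mimic a useful antiviral effect, the solvent would have to cut virus yield severalfold. At 0.1% for 36 hours, it is well below the roughly 1% or more at which cultured cells commonly suffer, so this is unlikely. Matching it across all arms costs nothing.

The compound itself could also lower yield by injuring cells. However, 20 µg/ml is only about 56 µM, a modest exposure that is unlikely to damage the monolayer substantially. Uninfected treated wells can confirm this. Carryover into the plaque assay is less plausible still: a thousandfold dilution leaves about 56 nM, so only nearly undiluted early samples could be affected.

The experiment can therefore proceed as planned. Infect all cultures at the same multiplicity, adsorb for one hour, wash away unbound virus, and add the appropriate medium, restoring compound in both treatment arms. Take a post-wash baseline, then harvest separate wells every four hours, or replace and account for the sampled volume. Clarify and freeze the supernatants identically, and plot log titre against time.

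Untreated titres should begin rising after roughly 4–8 hours and approach a plateau later in the course, while ribavirin should delay or lower the curve. A similar change with chlorogenic acid would indicate reduced production or release of infectious virus. Comparable suppression under both schedules points to action after adsorption, whereas suppression only when the compound accompanies the virus points to the particle, attachment or early entry. A delayed curve that reaches the same plateau means slower growth, and overlapping curves mean no detectable effect at this dose.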